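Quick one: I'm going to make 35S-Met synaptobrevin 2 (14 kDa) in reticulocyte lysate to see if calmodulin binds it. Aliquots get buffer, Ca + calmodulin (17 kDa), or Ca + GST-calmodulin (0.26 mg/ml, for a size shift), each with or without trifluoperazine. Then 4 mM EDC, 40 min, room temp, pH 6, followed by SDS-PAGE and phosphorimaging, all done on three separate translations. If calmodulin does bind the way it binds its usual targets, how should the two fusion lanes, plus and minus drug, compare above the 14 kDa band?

EDC works best on complexes held together partly by salt bridges, because it needs a carboxyl group almost touching an amine. A purely hydrophobic contact could therefore bind well and still fail to cross-link. Your pair looks suitable, though. Calmodulin is very acidic, its usual targets are basic amphipathic helices, and synaptobrevin 2 has a lysine-rich stretch just before its membrane anchor. Calmodulin still binds calcium and targets at pH 6. The lysate will consume some EDC, but you only need a small fraction of the labelled protein linked to see it.

The size shift also assumes that GST is a passive passenger. Your fusion is about 43 kDa, so 0.26 mg/ml is roughly 6 µM. To mislead you, GST would have to capture synaptobrevin about as efficiently as calmodulin does, and release it in trifluoperazine. Random collisions should give little product against the large excess of lysate protein, and there is no particular reason to expect specific GST binding. Your untagged calmodulin lanes also check this, since a drug-sensitive band near 31 kDa cannot come from the tag. GST does dimerize, so some product may run near 100 kDa.

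Without drug, expect a distinct labelled band at about 57 kDa, representing synaptobrevin plus one fusion molecule. With trifluoperazine in sufficient excess, roughly 100 µM or more, that band should be much weaker or absent, because the drug occupies the hydrophobic pockets that calmodulin uses for its usual targets. Any 100 kDa product should fade with it, as should a faint 31 kDa band from the lysate's own calmodulin. Most of the label will probably remain at 14 kDa in both lanes, and cross-links to other lysate proteins may persist.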